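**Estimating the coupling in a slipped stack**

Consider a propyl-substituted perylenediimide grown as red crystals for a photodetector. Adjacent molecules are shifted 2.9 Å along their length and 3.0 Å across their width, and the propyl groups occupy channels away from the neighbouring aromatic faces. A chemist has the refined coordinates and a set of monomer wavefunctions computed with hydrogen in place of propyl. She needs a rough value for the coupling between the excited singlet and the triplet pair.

Use the hydrogen-capped monomers at the crystal geometry. Ethyl or longer caps become necessary when a chain lies over the adjacent π core, as tends to happen when a lengthwise shift near 3 Å accompanies a very small sideways shift. Here the sideways shift is large and the propyl groups sit in channels, so trimming removes no such contact. Longer caps would usually change the answer by less than about 10 meV. Include charge-transfer mixing in the initial and final states, and evaluate the overlap-corrected coupling for both excitons as usual.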